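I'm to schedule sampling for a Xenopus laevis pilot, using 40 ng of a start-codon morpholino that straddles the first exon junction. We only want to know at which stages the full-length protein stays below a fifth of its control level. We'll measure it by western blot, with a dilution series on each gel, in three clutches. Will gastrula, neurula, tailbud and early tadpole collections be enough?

Blots can be nonlinear, but the dilution series takes care of that. The target's position catches my eye, since something designed for a processed molecule can also act on its unfinished form. With a junction morpholino, roughly 12 paired bases can cause intron retention, probably by impeding splicing, and the resulting protein loss could be mistaken for blocked translation.

That may well happen here. To mislead me, though, it would need my answer to depend on how the protein was lost. I'm asking only how much remains at each stage, and I'm measuring that directly, so the window is the same by either route.

Those four collections will give us the broad window. I'll freeze knockdown and control-injected siblings at each stage from all three clutches, and blot them as planned.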